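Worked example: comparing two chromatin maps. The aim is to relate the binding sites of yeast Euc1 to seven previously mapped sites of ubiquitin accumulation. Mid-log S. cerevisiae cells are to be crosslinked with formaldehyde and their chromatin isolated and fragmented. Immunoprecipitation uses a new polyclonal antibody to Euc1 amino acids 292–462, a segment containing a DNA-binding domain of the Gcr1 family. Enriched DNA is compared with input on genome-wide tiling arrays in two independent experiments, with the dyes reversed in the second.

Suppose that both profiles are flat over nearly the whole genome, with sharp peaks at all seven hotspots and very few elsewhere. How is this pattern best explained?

My first question is whether two ChIP maps could agree for reasons unrelated to Euc1. Highly transcribed yeast loci, including tRNA genes, turn up in immunoprecipitations of many unrelated proteins, and neither input normalisation nor a dye swap removes that bias. But it usually affects scores to hundreds of loci. To explain this result, it would have to pick out all seven hotspots while sparing nearly all the usual sites, which I find unlikely.

Next I wonder about the antibody, since it is new and its antigen includes a Gcr1-family domain. Could it be recovering a relative? Substantial recognition of Gcr1 should produce peaks at glycolytic promoters, and other relatives should bring down their own targets. A nearly flat genome leaves little room for that, although it might explain a stray peak. An euc1 deletion would provide the formal specificity check, and I would expect the seven peaks to disappear.

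I also consider whether bound DNA could mask the epitopes, hiding other sites. A polyclonal antibody against 171 residues probably recognises several surfaces, and the sharp peaks indicate that it can recover crosslinked protein. Weak sites could be missed, but masking would not create the agreement between the maps.

I therefore read the pattern as real, highly selective binding of Euc1 at the ubiquitin hotspots. Seven matches among so few peaks in a 12 Mb genome are far beyond chance. Given its DNA-binding domain, the likeliest explanation is that Euc1 recognises a sequence shared by these sites, where it could recruit ubiquitylation machinery or be the modified protein itself. The maps establish colocalisation, so to test that mechanism I would look for a common motif, mutate it, and check whether hotspot ubiquitin depends on both the motif and Euc1.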